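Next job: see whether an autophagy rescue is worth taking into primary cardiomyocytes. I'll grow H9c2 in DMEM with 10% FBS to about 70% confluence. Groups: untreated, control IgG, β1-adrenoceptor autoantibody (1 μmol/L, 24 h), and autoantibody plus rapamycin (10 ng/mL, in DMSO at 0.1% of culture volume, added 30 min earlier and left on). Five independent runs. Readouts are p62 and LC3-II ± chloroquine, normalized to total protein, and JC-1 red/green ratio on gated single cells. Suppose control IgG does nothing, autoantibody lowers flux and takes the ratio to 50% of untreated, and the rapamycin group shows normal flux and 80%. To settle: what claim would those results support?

I notice that only the rapamycin group receives DMSO, so could the solvent be the rescuer? At 0.1%, about 14 mM, it can scavenge some radicals and nudge signalling, but substantial effects on autophagy and membranes generally need concentrations nearer 1%. It would have to normalize flux and recover 30 of the 50 lost points, which is unlikely. Matching it across groups is still easy.

What else does rapamycin do? It can inhibit pumps that export JC-1, but that takes roughly micromolar levels, and I have about 11 nM. Modest cell shrinkage should largely cancel in a single-cell ratio. This dose does inhibit mTORC1, however, reducing protein synthesis and energy demand. That could protect mitochondria alongside autophagy, which limits what I can say about mechanism.

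I would claim that the autoantibody, unlike control IgG, suppresses autophagic flux and depolarizes H9c2 mitochondria, and that rapamycin pretreatment preserves flux and prevents about 60% of the fall in JC-1 ratio. That is partial protection consistent with an autophagy contribution, and it justifies moving to primary cardiomyocytes. There I would add rapamycin alone and ATG5 or ATG7 knockdown to test whether the protection requires autophagy.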